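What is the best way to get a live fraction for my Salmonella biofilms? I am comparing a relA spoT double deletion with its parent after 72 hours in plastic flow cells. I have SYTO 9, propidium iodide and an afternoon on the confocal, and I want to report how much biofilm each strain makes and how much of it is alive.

A single snapshot could assign loose cells to your biofilm's live fraction, or miss fragile biofilm if you wash first. Such mutants of some Salmonella strains leave only residual aggregates, often staining dead, and color cannot establish attachment. Stain at 1:5, SYTO 9 to propidium iodide. Film and stack marked fields of both strains at growth flow, calling drifting cells unattached. Flush both alike, much faster but preserving parent structures, and reimage. If the mutant-to-parent biomass ratio or the live fractions shift, report both stages. Otherwise, use your unflushed measurements.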